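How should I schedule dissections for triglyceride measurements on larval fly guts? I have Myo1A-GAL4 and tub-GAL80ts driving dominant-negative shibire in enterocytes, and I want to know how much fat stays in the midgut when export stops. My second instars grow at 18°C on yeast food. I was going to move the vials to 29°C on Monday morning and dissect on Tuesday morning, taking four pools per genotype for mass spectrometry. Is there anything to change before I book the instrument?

Dissect on Monday, about 6 hours after the shift. Retention after dynamin inhibition is transient. Droplets increase within 3 hours, fill most of the posterior midgut by 6, and are strongly reduced by 24. Tuesday's guts could therefore show normal or even low triglyceride although the block worked. Prolonged inhibition may impair lipid uptake as well as export, but that explanation is untested.

Grow the larvae almost to harvest stage at 18°C and transfer them onto prewarmed food. Stagger the transfers so that all four pools get equal induction, and treat driver-only controls identically. Assay spare guts for total triglyceride to scale your internal standard, then normalise the final values to polar lipid. Stain a few siblings at harvest to confirm loading.

The timing rests on qualitative imaging, and your food could shift it. If you can, first stain with Nile red at 0, 3, 6, 9, 12 and 24 hours, and take the earliest time that resembles lipophorin knockdown. If droplets look sparse, try earlier before trying longer.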